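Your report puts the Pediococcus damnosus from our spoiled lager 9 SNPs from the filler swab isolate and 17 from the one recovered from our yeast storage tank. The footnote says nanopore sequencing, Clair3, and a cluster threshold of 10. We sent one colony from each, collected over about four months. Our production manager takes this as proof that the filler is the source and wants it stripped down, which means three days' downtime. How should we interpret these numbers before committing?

These numbers don't prove the filler is the source, so I'd hold off. All three could be one resident strain. The threshold is only a guide, and sequencing error or variation between colonies could reverse the ranking. Contaminated beer could also have seeded the filler.

1. Ask us to recheck the whole genomes with a second SNP caller and polished assemblies, ideally also with Illumina sequencing. Some Clair3 settings may drop real SNPs, shifting these counts either way.
2. Test pitching yeast, beer entering the filler and packages from the same batch by PCR and anaerobic culture. Pediococcus commonly travels with yeast.
3. Send five colonies per positive site, so we can measure variation within each.

If beer arrives contaminated, tackle the upstream source first. If it repeatedly enters clean and leaves positive, strip the filler. Meanwhile, intensify filler cleaning, clean the yeast tank and replace its yeast.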